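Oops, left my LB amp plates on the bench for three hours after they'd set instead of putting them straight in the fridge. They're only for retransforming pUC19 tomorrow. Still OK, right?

Yes, they're fine. Ampicillin loses very little activity in three hours at room temperature, and plates are routinely left out overnight to dry. Bag them and store them agar side up at 4 °C.

Tomorrow, warm them while the cells recover, and keep the incubation to about 16 hours at 37 °C, since pUC19 produces satellite colonies if left longer, even on fresh plates.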